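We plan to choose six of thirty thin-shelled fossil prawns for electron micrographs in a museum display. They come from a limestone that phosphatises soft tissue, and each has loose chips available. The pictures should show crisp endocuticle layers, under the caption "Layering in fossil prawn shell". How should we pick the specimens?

**Best answer:** Choosing by lamination resembles a risky practice, carrying a diagnostic rule to animals built differently from those it was devised on. Intact layers suggest a carcass in thick-shelled lobsters, but prawn moults can keep them too, so using that rule can overcount carcasses.

For that to hurt, though, something must depend on which specimens were carcasses. Your caption claims only that the shell is layered, which is equally true of a laminated moult. You may well pick some moults, and the display will be just as accurate.

Screen in the ordinary way. Mount a chip from each prawn with a broken edge facing up, survey them, and photograph the six with the clearest layers.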